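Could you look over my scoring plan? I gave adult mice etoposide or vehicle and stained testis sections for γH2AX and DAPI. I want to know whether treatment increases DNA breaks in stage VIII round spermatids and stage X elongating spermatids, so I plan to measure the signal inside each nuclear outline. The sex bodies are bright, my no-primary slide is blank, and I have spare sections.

First co-stain your spares with peanut agglutinin, because anti-γH2AX may cross-react with the acrosome, which hugs the nucleus and could inflate your scores. Neither a blank no-primary slide nor bright sex bodies can exclude this. The cross-reaction is unconfirmed, and labs disagree about round spermatids, so inspect single confocal planes from vehicle mice at both stages. Where γH2AX follows the acrosome, score the DAPI region minus an acrosome mask widened by your measured optical blur. Elsewhere, score whole nuclei. Elongating spermatids also carry genuine γH2AX, so compare matched steps.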